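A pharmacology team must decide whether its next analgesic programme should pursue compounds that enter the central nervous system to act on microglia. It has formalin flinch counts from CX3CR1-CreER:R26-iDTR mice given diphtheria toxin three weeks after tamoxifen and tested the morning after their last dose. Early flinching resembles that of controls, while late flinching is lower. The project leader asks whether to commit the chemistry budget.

In these mice, the toxin removes dorsal root ganglion macrophages as well as microglia, even after a three-week wait, but the macrophages repopulate sooner.

**1. Do the flinch counts justify the investment?**

They do not yet. Both populations were probably depleted during testing, and either can promote pain. Macrophage depletion alone can lower late flinching while sparing early flinching, so the relevant cells might lie outside the central nervous system.

**2. Which experiment should precede the decision?**

Give formalin and count flinches three days after the last toxin dose, when ganglion macrophages have regained their numbers and spinal microglia remain scarce. From those same mice, stain cord and lumbar ganglia for Iba1 and paw skin for F4/80. Density divided by control density should be low in cord and about one elsewhere. The window has little replication, so first check counts before toxin and on days 2–4.

**3. What would a persisting reduction support?**

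It would support a role for microglia, in brain or cord, in acute formalin pain, provided the returning macrophages work normally. A chronic pain programme would need complementary evidence.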